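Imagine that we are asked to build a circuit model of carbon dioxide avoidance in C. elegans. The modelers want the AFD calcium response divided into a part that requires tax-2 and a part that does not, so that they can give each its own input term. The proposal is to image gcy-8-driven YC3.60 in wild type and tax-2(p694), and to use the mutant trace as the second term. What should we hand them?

Begin by recording the true null, tax-2(ot25), because only a null can define a term that operates without the gene. AFD normally gives a dip, a late rise, and a removal spike three to four times the rise. In the promoter mutant p694 the rise is enlarged, while in null recordings it is gone. The promoter allele likely leaves some function behind, so the proposed model could contain a strong independent input that does not exist.

Now, the null brings its own difficulty. Because gcy-8 expression depends on tax-2, these animals are dim. Cross the same sensor into both mutants, and genotype the faint worms instead of passing over them. Longer exposures will let you record, but they have not been shown to recover sensitivity to a small rise. Pair each mutant with wild type at its settings, and collect 10–20 animals per genotype across several days, with three-minute pulses of 3% CO2 in 21% O2.

Next, extract three numbers per animal, since an overall mean can cancel the dip against the rise. Each is (Rf − R0)/R0, from the YFP/CFP ratio. The dip takes R0 at 30–10 seconds before onset and Rf at 10–30 seconds after. The rise takes the final 30 seconds before onset and the final 30 of the pulse. The spike takes 16–8 seconds before removal and 8–16 seconds after.

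Before any number becomes a zero in the model, ask whether you could have seen it. Run both mutants and wild type in shared sessions, including wild type dimmed to the null's signal at the same exposure. Should that control lose the rise, try a brighter sensor on a tax-2-independent promoter first. Should it keep the rise, the difference is biological, and AFD-specific rescue tests its source, since background or other neurons could be responsible.

Hand the modelers the null's values, phase by phase, entering zero only where the dimmed control supports it.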